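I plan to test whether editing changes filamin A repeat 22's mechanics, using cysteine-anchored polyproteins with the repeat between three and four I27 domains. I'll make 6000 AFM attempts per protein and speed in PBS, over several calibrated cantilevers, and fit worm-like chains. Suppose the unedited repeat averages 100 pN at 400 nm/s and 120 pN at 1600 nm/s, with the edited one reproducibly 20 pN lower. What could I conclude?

The interpretation depends on picking out the filamin peak among up to seven I27 peaks. Both domains add roughly 28–32 nm of contour length on unfolding, so spacing alone would separate them poorly. Force separates them well, however. I27 unfolds at roughly 200 pN at these speeds, while your repeat would give way at 80–120 pN, normally as a single low peak ahead of the regular sawtooth. Traces with at least five I27 peaks must also have had the repeat within the stretched segment. An occasional weak I27 event would affect both constructs alike and would not generate a reproducible gap between them.

A 20 pN difference that recurs across calibrated cantilevers and at both speeds is therefore credible. The rise with speed is expected for force-driven unfolding, and here editing lowers the force about as much as pulling four times more slowly.

You could conclude that editing makes repeat 22 mechanically less stable, reducing its unfolding force from 100 to 80 pN at 400 nm/s and from 120 to 100 pN at 1600 nm/s.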